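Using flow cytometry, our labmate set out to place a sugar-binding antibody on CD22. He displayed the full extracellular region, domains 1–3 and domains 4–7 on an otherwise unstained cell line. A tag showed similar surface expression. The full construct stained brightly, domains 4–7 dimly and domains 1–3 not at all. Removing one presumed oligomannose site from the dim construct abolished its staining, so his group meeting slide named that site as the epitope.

The slide goes beyond the evidence, chiefly because domains 1–3 were dismissed together. A single domain may stain brightly even though a longer construct containing it stays dark on the same cell line. The tag establishes surface delivery, but it cannot show that this antibody's epitope is available. Such reversals are documented for few antibodies, so he needs to check directly by displaying all seven domains separately, with domain-specific control antibodies and the original constructs alongside.

His positive result is also provisional. A truncated protein may present a glycan that contributes nothing essential on complete CD22. For each domain that stains, he should eliminate all N-linked sites one at a time, whether their glycans are oligomannose or complex. He should titrate the antibody at matched tag intensity and express each curve's area as a fraction of wild type.

Mutations that lower that fraction must then go into complete CD22, alone and in combination, alongside a deletion of the region. Persistent staining would suggest an incidental contact or compensation elsewhere. For now, the slide should call the site a candidate.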